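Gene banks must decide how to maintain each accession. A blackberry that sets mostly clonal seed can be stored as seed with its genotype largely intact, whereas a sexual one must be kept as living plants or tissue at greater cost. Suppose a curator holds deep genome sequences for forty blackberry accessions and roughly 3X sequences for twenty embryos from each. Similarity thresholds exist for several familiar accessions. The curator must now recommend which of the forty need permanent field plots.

Each embryo's similarity score arises from two things: the alleles it inherited and the errors made in reading them. The error component can differ substantially between maternal genotypes, even at equal ploidy and coverage with one library kit. Under thresholds taken from relatives, a largely clonal accession may thus appear wholly sexual and be assigned a plot it does not need. The recommendation must begin with how well each mother matches herself.

1. Prepare one to three new libraries from every mother, processed with embryos and sequenced at their depth. Add verified clonal and sexual embryos. Computationally thinned deep reads omit differences between libraries and cannot replace this step.
2. Select confident biallelic SNPs backed by at least 10–12 reads, keeping one per kilobase. Compute percentage match for maternal homozygous and heterozygous sites, with a minimum of 50 each.
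3. Display the maternal scores by accession. Combine those that agree and treat any depressed group separately. Defer judgment on a uniformly failing family until its maternal libraries exist.
4. Estimate both thresholds by quantile regression at the fifth percentile of the maternal and clonal controls, testing coverage and control type.
5. For groups without verified clones, subtract from the heterozygous threshold the gap between the fifth percentiles of ordinary maternal replicates and verified clones.
6. Count embryos meeting both thresholds as probable clones, remembering that selfed unreduced eggs may be among them. Missing only the heterozygous threshold indicates likely selfing, and missing both indicates likely outcrossing. Missing only the homozygous one suggests an outcrossed unreduced egg or a closely similar pollen parent.
7. Divide probable clones by classified embryos and rank the accessions. Each threshold will exclude about one real clone in twenty.

Before committing plots, test unusual accessions and marginal calls against flow cytometric embryo-to-endosperm ratios, ideally from the same harvest. Separate thresholds rest on few libraries and can still overlook clones. Where the methods conflict, keep the living plant.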